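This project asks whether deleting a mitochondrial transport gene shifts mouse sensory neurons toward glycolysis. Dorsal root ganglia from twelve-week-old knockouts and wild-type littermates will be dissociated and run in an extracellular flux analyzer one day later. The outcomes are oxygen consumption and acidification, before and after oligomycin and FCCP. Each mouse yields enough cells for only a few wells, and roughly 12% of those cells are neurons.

We will measure the non-neuronal contribution before deciding on enrichment. In overnight adult rat cultures, the numerous small cells can supply little of either signal, probably because the neurons are so much larger. Assigning acidification to glia from their numbers and glycolytic reputation could therefore lead us to waste scarce neurons on needless purification. Support is thin even in rats, so mice require their own validation.

1. Cells will be spun through 15% bovine serum albumin, resuspended in medium containing 10% serum and cytosine arabinoside, and seeded without adhesive coating.

2. Sister wells from each genotype will be washed repeatedly with medium soon after seeding. This should dislodge neurons while sparing the more firmly attached cells. We will first use staining to choose a delay and wash count that achieve this in mouse material.

3. After overnight culture, washed and intact wells will share a plate and an injection schedule.

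4. We will fix the wells, stain for NeuN and DAPI, and count the measured area. Washed wells must still contain abundant non-neuronal cells, because bare plastic would also read low.

5. After background subtraction, the ratio of washed to intact rates will be multiplied by the ratio of intact to washed non-neuronal counts. This estimates the non-neuronal share, separately for each outcome and injection phase. Residual neurons bias it upward. It may miss satellite glia that leave with neurons, and glia may behave differently alone.

6. We will proceed without purification if the share is too small to plausibly produce the genotype difference. Failing that, we will enrich or describe the findings as properties of mixed cultures.

Each knockout will be prepared, assayed, and analyzed as a pair with a littermate. Rates will be normalized to total nuclei, and neuronal proportions will be checked for similarity across genotypes.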